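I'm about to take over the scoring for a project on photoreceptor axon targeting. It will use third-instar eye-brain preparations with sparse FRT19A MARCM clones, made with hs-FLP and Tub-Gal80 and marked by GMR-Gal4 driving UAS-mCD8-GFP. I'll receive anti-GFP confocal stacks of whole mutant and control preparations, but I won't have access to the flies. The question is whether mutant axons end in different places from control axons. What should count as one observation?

My instinct is to count each green projection in the lobe, but that would include Bolwig's nerve. This larval optic nerve is GFP-positive in these preparations even with Tub-Gal80 present. Since it runs deeper than the lamina, I could take it for an R8 axon or an R1-R6 axon that failed to stop. With so few clones, one false projection in every lobe would be a large share of my data.

So an observation has to be an axon that I can follow to a GFP-positive cell body in the eye disc. In each stack I'll find the nerve before anything else, looking for the bundle that comes from the direction of the mouth hooks, passes over the disc with no cell bodies there, and goes down the stalk. It stays out of every tally.

Without flies I can't stain unshocked larvae, so I'll allow for a labeled nerve in any stack. Seeing it gives me no reason to discard a sample for Gal80 failure. I'll keep those samples and compare the endpoints of traced axons, using identical rules for mutants and controls.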